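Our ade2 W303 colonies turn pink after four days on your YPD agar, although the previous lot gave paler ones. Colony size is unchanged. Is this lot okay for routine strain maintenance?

Yes, this lot is fine for routine maintenance. The ade2 mutation makes cells accumulate a red pigment as adenine runs low, and the adenine in YPD varies with the yeast extract. Pinker colonies of normal size most likely mean this lot has slightly less.

- For paler colonies, add adenine sulfate to about 40 mg/l, or spread about 0.5 ml of a sterile 2 mg/ml stock on each poured plate and let it dry.
- Restreak from typical pink colonies, because occasional white ones may be petites or carry additional adenine pathway mutations.
- Supplement cultures for microscopy, since the pigment makes vacuoles autofluorescent.

Expect the color to deepen in the fridge, which is also normal.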